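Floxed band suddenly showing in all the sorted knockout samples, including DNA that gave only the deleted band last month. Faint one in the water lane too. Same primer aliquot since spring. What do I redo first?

Redo the PCR first, with fresh primers, water and master mix. A band in the water lane, plus a new band in DNA that was previously clean, points to contamination, most likely floxed amplicon carried over from earlier genotyping. The spring aliquot is the main suspect, but replacing everything is cheaper than testing each reagent. Don't re-sort yet.

1. Clean the bench, racks and pipette exteriors with fresh 10% bleach, leave it for ten minutes, then wipe with water. Ethanol won't destroy DNA. Set up with filter tips and pipettes that never handle PCR products.

2. Run a small test with the new reagents: three water controls, last month's deleted-only DNA, one recent knockout sample and a floxed control, added last. Keep the cycle number the same. An extra water reaction with the old primers will tell you whether they were contaminated.

3. If the fresh waters are clean and last month's DNA is deleted-only again, discard the old reagents and rerun the full set.

4. If the fresh waters still show the band, suspect the primer stock, pipettes or workspace. Order new primers and set up in another room with borrowed pipettes. Should it persist, use a pair with at least one primer outside the old amplicon, so carryover can't amplify.

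5. If the waters are clean but last month's DNA still shows the floxed band, that tube is probably contaminated, and the others may be too. Use untouched aliquots, extract from spare pellets or try the outside primer. Re-sort only if those fail.

Don't score anything from the affected run. Once the controls behave, a floxed band confined to recent samples could be real, from sort impurities or cells that escaped deletion, and genomic qPCR for the floxed exon will tell you how much remains. Freeze the new primers in single-use aliquots, and keep finished reactions away from the setup bench.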